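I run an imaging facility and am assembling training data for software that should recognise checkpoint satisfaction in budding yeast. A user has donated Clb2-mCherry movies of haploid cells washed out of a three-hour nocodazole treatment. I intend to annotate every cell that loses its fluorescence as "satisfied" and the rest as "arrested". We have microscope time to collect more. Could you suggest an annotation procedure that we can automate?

Your reference labels need a second reporter, or more than half of the "satisfied" examples could be wrong. Clb2 disappears whenever APC/C becomes active, and after a long nocodazole treatment this frequently happens with Mad2 still at kinetochores. Such slippage persists in drug-free medium, probably because partial reattachment weakens the inhibitory signal before the last kinetochore is captured. Your software would learn to call it recovery.

Begin by acquiring new movies of cells with Mad2-GFP and Clb2-mCherry, starting in G1. Each Mad2 stack should contain roughly eleven slices at 0.3 µm intervals.

Have the pipeline compute mean background-corrected Clb2 across mother and bud, smooth it, and detect the start of a lasting decrease. Give cells that stay arrested their own label. Give another to partial degraders, which you can define as losing under half their signal within 90 minutes.

For Mad2, apply deconvolution, maximum projection and a Laplacian-of-Gaussian filter, in that order. Store each cell's peak filtered value as its localization index, and multiply the highest G1 index by 1.1 to obtain the threshold.

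The label that matters most comes from pairing the channels. A fully degrading cell is "slipped" if its index exceeds threshold when the decrease starts, and "satisfied" if it lies below. Shift the threshold a little each way to see whether the labels are stable. Do not substitute exit time, because slipping cells are earlier only on average.

Validate the set by tracking a fluorescently tagged chromosome through division. Convert its missegregation frequency p to a per-cell error fraction with 1 − (1 − p)^16, which assumes sixteen equivalent, independent chromosomes. Agreement with the slipped fraction supports the labels overall, though not cell by cell.

Annotate the donated movies only as "APC/C activation, attachment unknown", with a warning that slippage may predominate. Your documentation should also say that Mad2 reports attachment indirectly, and that these proportions depend on the protocol, do not describe untreated mitosis, and are not established for mammalian cells.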